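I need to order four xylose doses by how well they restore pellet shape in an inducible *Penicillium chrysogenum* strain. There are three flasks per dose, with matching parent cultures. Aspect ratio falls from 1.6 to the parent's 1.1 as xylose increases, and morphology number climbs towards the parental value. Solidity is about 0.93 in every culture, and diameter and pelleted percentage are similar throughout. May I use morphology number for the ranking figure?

Yes, go ahead with morphology number. It conceals recovery when patches of returning hyphae make outlines ragged, so that falling solidity cancels a falling aspect ratio. Your solidity holds at the parental value at every dose, which means the score is simply following the gain in roundness.

Average it within each flask, subtract the matching parent's mean, and plot that difference against xylose with intervals based on the flasks. Put the dose with the smallest gap first, and report neighbours you cannot distinguish as tied.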